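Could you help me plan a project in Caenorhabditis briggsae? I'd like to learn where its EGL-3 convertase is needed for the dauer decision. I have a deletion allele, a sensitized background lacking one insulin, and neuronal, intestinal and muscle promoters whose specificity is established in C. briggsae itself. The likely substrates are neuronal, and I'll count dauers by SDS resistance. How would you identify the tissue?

The usual concern would be that promoters change their patterns between species, but yours are already validated in the right one. I would think more about the product, since a promoter controls only where a protein is made. Anything packaged for secretion has a chance of working far from its source.

For you, that could mean fewer dauers with a transgene in a tissue that normally contributes nothing, and a site of action wrongly assigned. In C. elegans, gut expression of EGL-3 can suppress insulin-dependent dauer formation as well as neuronal expression does, although the key substrates are detected only in neurons. Release of the enzyme is a possible explanation. Reports are mixed, with other traits rescued only from certain neurons, so in your species this is a suspicion to test.

Put the enzyme under each of your three promoters, and score every line against siblings without the transgene. Use a reporter at the native locus to see whether muscle lacks the enzyme. If it does, rescue from muscle would suggest action at a distance. Whatever that panel shows, delete the endogenous gene from neurons and from intestine separately, in your sensitized background, and base the assignment on those deletions, backed by single-copy rescue.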